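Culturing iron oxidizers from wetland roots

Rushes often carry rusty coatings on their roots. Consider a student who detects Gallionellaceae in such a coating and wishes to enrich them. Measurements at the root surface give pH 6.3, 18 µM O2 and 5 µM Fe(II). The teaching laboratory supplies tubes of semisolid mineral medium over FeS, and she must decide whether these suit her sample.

The supplied tubes are appropriate. They fall short for populations accustomed to much more oxygen and iron, which are better served by liquid medium with an FeS-free shelf to catch settling cells. This population lives below about 25 µM O2, with little Fe(II), and a semisolid growth band provides just those conditions. The student should inoculate serial dilutions of the coating and incubate them in darkness at wetland temperature beside uninoculated controls. She should then confirm Gallionellaceae in any distinct bands and subculture from the most dilute positive tube.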